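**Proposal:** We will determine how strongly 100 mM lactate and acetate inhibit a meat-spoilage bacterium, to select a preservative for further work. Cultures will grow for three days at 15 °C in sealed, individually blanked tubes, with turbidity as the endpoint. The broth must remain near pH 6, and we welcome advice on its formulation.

**Review:** Evaporation over three days would be the obvious objection, but the tubes are sealed. My concern is that constant conditions are usually bought with one concentrated additive, whose own influence then passes for a property of the sample. A reduced form of vitamin B12 bound to the protein CarH, for example, decays faster in Tris buffer than in phosphate, possibly by reacting with it.

Here a strong buffer might make a preservative look more potent than it would be in meat. That needs checking for this organism, but in a gut anaerobe, phosphate that is harmless alone can greatly strengthen or reverse an acid's effect, possibly through ionic strength.

Please test both acids and an acid-free control at 0, 10 and 50 mM phosphate, with three independent cultures. Normalise within each buffer level and record final pH. Adopt the weakest buffer that keeps drift within 0.3 units, provided neighbouring levels show similar inhibition.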